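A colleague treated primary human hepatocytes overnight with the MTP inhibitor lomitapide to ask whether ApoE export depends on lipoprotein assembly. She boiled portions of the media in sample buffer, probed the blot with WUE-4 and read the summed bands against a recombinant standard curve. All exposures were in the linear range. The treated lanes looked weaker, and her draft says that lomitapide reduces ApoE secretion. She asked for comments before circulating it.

So far, the blot supports only reduced immunoreactivity. MTP inhibition can make primary hepatocytes secrete more highly sialylated ApoE, which WUE-4 recognizes poorly. Boiling leaves the sialic acids attached, and neither summing bands nor using a standard curve recovers the missing signal.

She should return to the unboiled media and divide each, including the vehicle controls, into two equal portions. One receives broad-specificity neuraminidase and the other receives buffer. After an hour at 37°C, both go on one gel, along with an enzyme-only lane. The slower bands should merge into a faster one, and longer digestion should add nothing. Linearity needs checking again because the bands may darken.

For each sample, she should calculate the gain, G, as total digested signal divided by total mock signal. The corrected drug-to-vehicle ratio is the mock ratio × G(drug) / G(vehicle). The decrease may persist, vanish or reverse.

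Evidence for this bias is limited to one antibody in cultured liver cells, so a central claim deserves confirmation by mass spectrometry of unglycosylated ApoE peptides.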